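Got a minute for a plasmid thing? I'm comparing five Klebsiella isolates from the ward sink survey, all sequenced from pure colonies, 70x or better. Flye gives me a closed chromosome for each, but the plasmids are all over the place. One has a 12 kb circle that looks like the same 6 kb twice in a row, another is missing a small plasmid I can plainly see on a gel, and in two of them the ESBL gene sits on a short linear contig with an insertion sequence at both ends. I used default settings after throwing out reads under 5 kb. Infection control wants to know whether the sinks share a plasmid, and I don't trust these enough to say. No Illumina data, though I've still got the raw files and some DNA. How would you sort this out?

I'd reassemble from the unfiltered reads first, because your 5 kb cutoff probably discarded the missing plasmid. Keep everything above 1 kb and about Q10, and run Hybracter in long-read mode, which includes Plassembler for recovering small plasmids. Use Autocycler for stubborn isolates. If you haven't already, basecall again with the super accuracy model.

The 12 kb circle is almost certainly a 6 kb plasmid that Flye doubled, a familiar artefact. Confirm with a self dot plot, trim to one copy and polish. Real dimers exist, and would give plenty of 12 kb reads, but for this comparison it's the same plasmid either way.

The ESBL contigs most likely broke at an insertion sequence, often IS26, that occurs elsewhere in the genome. Open the graph in Bandage, then find reads spanning the gene, both IS copies and a kilobase or more of unique sequence on each side. Those tell you whether it's on a plasmid or the chromosome. Depth well above that of its neighbours suggests tandem amplification, while conflicting flanks suggest multiple locations.

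Resequence only if those checks fail. If you used a ligation kit, small circular plasmids are underrepresented, so put your remaining DNA through rapid barcoding. If nothing spans the ESBL region, you need longer reads from a fresh, gentle extraction. Illumina wouldn't resolve those repeats.

Once they're closed, type the plasmids with MOB-suite, locate resistance genes with AMRFinderPlus, and compare whole plasmids using pling or pairwise alignment. Map each isolate's reads to the candidate too, checking coverage and junctions. I'd want near identity across almost the whole length, since a shared replicon or ESBL gene is weak evidence. Compare the chromosomes as well, to separate one strain spreading from a plasmid moving between strains.

For now, tell infection control which isolates carry the same ESBL gene and that plasmid sharing is unresolved. Even a match won't establish the direction or route of spread.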